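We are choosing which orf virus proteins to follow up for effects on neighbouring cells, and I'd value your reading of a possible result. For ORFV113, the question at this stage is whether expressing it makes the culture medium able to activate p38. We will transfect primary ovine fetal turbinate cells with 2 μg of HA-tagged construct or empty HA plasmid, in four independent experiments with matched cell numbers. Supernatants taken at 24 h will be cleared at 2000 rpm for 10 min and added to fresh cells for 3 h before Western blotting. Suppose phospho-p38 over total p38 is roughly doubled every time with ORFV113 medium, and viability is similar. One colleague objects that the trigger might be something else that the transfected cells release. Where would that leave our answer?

I'll start in the transfected cells. ORFV113 could stay there, be shed whole or in pieces, leave on vesicles, or make the cells release something else, such as a cytokine or lipid mediator. My readout can't tell these routes apart, so your colleague could well be right. But would that change the answer? You are asking whether expression makes the medium active, and a host factor released because of ORFV113 is one way for that to be true. It would matter only if you claimed that ORFV113 itself is the trigger.

What could reach the medium regardless of the insert? Residual DNA, transfection reagent and products of transfection stress should all be similar with the empty plasmid. Leakage from dying cells would need to differ enough to double the signal every time, which seems unlikely with matched numbers and similar viability. Making a foreign protein is a burden the empty vector doesn't fully match, but nothing here points to marked stress.

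Next comes the spin, which removes cells and large debris while leaving soluble molecules and small vesicles. Anything pelleted, stuck to plastic or degraded over 24 h is lost, which would tend to weaken the effect. On the fresh cells, 3 h is too short for carried-over plasmid to give much protein, though long enough for secondary signalling. At the blot, dividing by total p38 accounts for loading and abundance, and any phosphate lost during lysis should affect both arms alike.

So I would answer yes: medium from ORFV113-expressing cells roughly doubles p38 phosphorylation at 3 h relative to empty-vector medium, and the protein merits follow-up. Your colleague has raised the next question, the identity of the active component, which you could approach by depleting HA-tagged material and separating vesicles from the soluble fraction.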